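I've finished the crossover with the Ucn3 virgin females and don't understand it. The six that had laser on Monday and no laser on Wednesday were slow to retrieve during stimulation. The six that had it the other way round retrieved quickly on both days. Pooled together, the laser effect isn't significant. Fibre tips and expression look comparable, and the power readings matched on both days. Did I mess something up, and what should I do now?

I doubt you messed anything up. My best bet is an order effect from pup experience. Virgins become maternal quickly, and even one unstimulated first encounter can establish retrieval that Ucn3 stimulation no longer overrides. Your laser-second group had exactly that, so pooling the orders would dilute the effect.

Compare Monday alone, six laser against six no laser, when everyone was equally naive. Plot each mouse, give the effect size, and use a log-rank test if some never retrieved. Report the full crossover too, and label this comparison exploratory. Repeated testing cannot restore their naivety.

The other possibility is that the groups differed from the start, so check whether order tracked cage, testing time or pup litter. Also look at the laser-first mice on Wednesday. Fast retrieval argues against their simply being poor retrievers. Check Monday's videos for freezing or startle, since light could be more distracting in an unfamiliar test.

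Next, I'd use fresh, pup-naive females, about 15 each with opsin and fluorophore control, giving both identical light. Habituate them to the tether for three days without pups, then run five-minute tests a day apart, with the laser on, off, then on for everyone. Test the group-by-session interaction. Controls should improve while opsin mice worsen in session three, so don't give up after an unremarkable first day. The order effect isn't firmly established, so if you want to test it directly, add matching groups given one unstimulated pup session first.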